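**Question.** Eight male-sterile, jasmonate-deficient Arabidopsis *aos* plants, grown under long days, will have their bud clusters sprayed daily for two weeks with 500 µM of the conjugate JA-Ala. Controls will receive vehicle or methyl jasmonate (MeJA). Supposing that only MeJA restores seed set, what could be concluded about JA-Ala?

**Model answer.** The treatment lands outside a structure that encloses its target. Anything stopped by such a covering looks inactive, however potent it is. Antibodies against the hepatitis E capsid, for instance, seem powerless while a membrane wraps the virus.

Here, anthers respond while the bud is shut, and polar conjugates probably reach them less readily than volatile MeJA does. An active JA-Ala could therefore be dismissed.

The result would be inconclusive, because even JA-Ile, the known active hormone, essentially fails as a spray. Detecting JA-Ala in whole flowers would not prove delivery. Add at least six plants given 500 µM JA-Ile, and if they stay sterile, as expected, try application inside the buds. Once JA-Ile rescues reproducibly, retest JA-Ala identically, beside all three controls.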